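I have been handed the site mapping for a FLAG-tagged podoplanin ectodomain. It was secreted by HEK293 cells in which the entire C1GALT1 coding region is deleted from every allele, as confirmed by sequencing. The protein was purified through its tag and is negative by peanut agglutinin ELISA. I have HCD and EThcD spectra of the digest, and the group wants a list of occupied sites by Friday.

Is Tn enough for this search? It would not be if these cells lacked only COSMC. Losing that chaperone leaves the synthase gene intact, and minor core 1 can then appear by MS despite a negative ELISA. Labs have had mixed results on that, so anyone with such cells should check their own material by adding Hex1HexNAc1 (+365.1322 Da).

This line, though, has lost C1GALT1 itself. There is no synthase left to fold, with or without help, and this is the very knockout I would choose if core 1 had to be absent. The usual search fits.

I will set HexNAc (+203.0794 Da) as variable on serine and threonine, allowing enough copies to fill every site on a peptide. Nobody mentioned desialylation, so I will look for m/z 274.092 and 292.103 and add sialyl-Tn if they appear. Then I will verify the matches as I normally do, place the sugars using the EThcD fragments, and mark unresolved positions as ambiguous in Friday's list.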